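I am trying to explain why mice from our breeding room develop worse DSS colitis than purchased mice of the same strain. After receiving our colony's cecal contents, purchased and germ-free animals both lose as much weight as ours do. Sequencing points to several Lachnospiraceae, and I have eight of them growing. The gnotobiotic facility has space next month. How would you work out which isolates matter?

Save the gnotobiotic space for follow-up, and screen in your breeding-room mice. Your transfers delivered each candidate together with its neighbors, so they cannot tell you whether germ-free or purchased mice have what a lone isolate needs.

Pilot two weeks of vancomycin at 0.25 g/L in the water. You want the extra severity gone, the candidates depleted, and part of the community still detectable by sequencing. Make sure the effect outlasts withdrawal long enough to cover dosing and DSS. Otherwise, try another drug.

Next, stop treatment, gavage each group with one isolate daily for eight days, and begin DSS. Run untreated and antibiotic-only breeding-room mice on saline gavage alongside them. Add treated groups receiving all eight isolates or an unrelated commensal to check your collection and specificity.

Using mean weight loss, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only). Values near one indicate full restoration. Test all eight, since relatives can differ, and replicate any hits, as this design has had little validation. A hit that later fails in germ-free mice may simply need other bacteria.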